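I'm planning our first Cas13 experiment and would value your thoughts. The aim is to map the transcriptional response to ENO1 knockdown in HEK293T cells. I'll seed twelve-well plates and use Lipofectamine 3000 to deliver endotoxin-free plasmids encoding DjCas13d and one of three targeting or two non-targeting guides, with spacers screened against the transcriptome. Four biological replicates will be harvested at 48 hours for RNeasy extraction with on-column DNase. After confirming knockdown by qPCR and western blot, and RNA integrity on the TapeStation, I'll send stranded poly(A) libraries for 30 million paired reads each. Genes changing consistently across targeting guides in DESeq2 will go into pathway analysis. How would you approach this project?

The timing is the first thing I would weigh. Enolase is a stable protein, so its loss depends largely on dilution by growth. Roughly two doublings in 48 hours could leave a quarter to a half of it, perhaps enough to sustain glycolysis. That might weaken the response, but your western blot will show the depletion achieved. Transfection stress is shared with the non-targeting controls, and three screened spacers handle sequence-specific off-targets reasonably well.

Target abundance concerns me more. ENO1 is among the more abundant messages in these cells, at very roughly a thousand copies or more, against tens for a typical gene. Each target-bound Cas13 becomes an active nuclease that can also cut bystander RNA. Plasmid transfection supplies plenty of enzyme, and transcription keeps replacing the target, so ENO1 could sustain perhaps a hundred times more active nuclease than an ordinary transcript. DjCas13d is a comparatively clean choice, but I would not assume that holds under this load.

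The design would not distinguish that damage from biology. All three targeting guides would activate the enzyme, while neither non-targeting guide would. Collateral cleavage and the resulting stress response would therefore pass your consistency filter and could resemble a plausible response to impaired glycolysis. The TapeStation mostly reports on ribosomal RNA, so a good trace would not exclude messenger damage. Poly(A) selection would lose upstream fragments of cut transcripts, and DESeq2 normalization would hide a general decline.

I think collateral activity is a substantial risk here, though I am unsure of its size with this enzyme. I would keep the experiment and make one addition: a parallel ENO1 knockdown by siRNA, with its own negative control and similar protein depletion, sequenced alongside. I would take changes shared by both methods into pathway analysis and treat those seen only with Cas13 as possible nuclease effects.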